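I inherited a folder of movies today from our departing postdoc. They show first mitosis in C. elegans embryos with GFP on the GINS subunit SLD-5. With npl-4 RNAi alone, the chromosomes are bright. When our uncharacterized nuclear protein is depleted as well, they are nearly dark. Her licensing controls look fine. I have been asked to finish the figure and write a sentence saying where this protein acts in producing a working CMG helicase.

These movies get their signal from helicases that formed in S phase and stayed on DNA because unloading was blocked. Darkness could mean that CMG never formed, but removing the activator SLD-2 gives a similar picture despite GINS recruitment. Perhaps inactive CMG is less stable, though that is unproven. I need to look earlier before writing my sentence.

I'll knock down our protein alone, add a histone reporter, and start recording beside the polar body as meiosis II finishes. Unwinding normally opens the maternal chromosomes quickly, so trouble at either step should hold them condensed long enough to see what is bound. By pronuclear migration I would have missed it.

I'll measure how long they stay compact and their SLD-5 brightness relative to the surrounding nucleoplasm. Untreated, dnsn-1 RNAi and mcm-10 deletion embryos will give me normal, assembly-defective and activation-delayed references.

If opening is slow and SLD-5 stays off chromosomes despite normal nuclear levels, I can write "assembly." If SLD-5 lingers on them, I'll check that CDC-45 does too, then propose activation.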